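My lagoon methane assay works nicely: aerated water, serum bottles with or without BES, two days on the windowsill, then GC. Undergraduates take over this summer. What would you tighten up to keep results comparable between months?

I'd replace the windowsill first, because seasonal changes in light and temperature could easily look like changes in the lagoon. Then I'd check the BES control and put the routine on a one-page checklist.

1. Use an incubator or water bath at a fixed temperature, say 20 ± 1 °C, with LEDs at about 100 µmol photons per square metre per second on a 12 hour cycle. Include foil-wrapped bottles with and without BES, and overlap with the windowsill twice to link your records. If you want field rates, add a set at lagoon temperature.

2. Record the difference between treatments as the net effect of BES. It can stimulate methane production in lit, oxygenated lake water and may do so in your lagoon, so equal rates needn't mean no methanogens. The effect varies between dates, so apply no fixed correction, and have students keep runs where BES bottles gain more. To attribute production to methanogens, test plain bottles for mcrA transcripts. Before handing over, run 0.2 µm filtered water with and without BES, in light and dark, to check for abiotic production. Keep the dose and lot constant, and give the plain bottles an equal volume of water.

3. Collect at the same place and a consistent time or tidal stage, recording salinity and temperature. Fix the aeration time, perhaps at 20 minutes, and the delay before bottling.

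4. Use at least triplicates, with separate bottles for time zero. Keep water volume, headspace and stopper type constant, record actual incubation times, and check final oxygen in a spare bottle.

5. Standardise shaking and equilibration temperature before sampling the headspace. Use a locked spreadsheet that corrects methane solubility for salinity and temperature, and report both treatments as well as their difference.

6. Calibrate each GC day with at least three standards, and run a check standard every ten injections. If it drifts more than 5%, students should stop, check the septum and syringe, and recalibrate.

Have each student run a split sample alongside you before working alone. It also helps to weigh every bottle empty and filled, which gives exact volumes and catches filling mistakes that would otherwise be untraceable.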